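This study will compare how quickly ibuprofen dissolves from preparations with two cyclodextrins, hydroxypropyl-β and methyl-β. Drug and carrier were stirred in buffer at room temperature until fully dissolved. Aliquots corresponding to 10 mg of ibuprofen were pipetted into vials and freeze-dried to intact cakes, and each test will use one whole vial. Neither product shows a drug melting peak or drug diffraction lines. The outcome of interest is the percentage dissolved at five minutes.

Dose basis. Input amounts can overstate the dose when a low-melting or fragile drug has been ball-milled, because impacts may degrade it while leaving a convincingly amorphous powder. These cakes were dried from solution in their own vials, with no grinding, strong heating or powder transfer. The nominal 10 mg will therefore be the denominator.

Measurement. Six vials of each product will be tested at 37 °C under identical medium and stirring conditions. Each cake will be transferred completely, and its vial rinsed with medium from the vessel. Filtered samples taken at 1, 3, 5, 10 and 30 minutes will be read against ibuprofen standards.

Calculation. Percentage dissolved will equal 100 times the cumulative dissolved mass, corrected for withdrawals, divided by 10 mg. The difference between products at five minutes will be reported with a 95% confidence interval.

Interpretation. Differences between the curves will be attributed to dissolution behavior. The thermal and diffraction results will be reported as evidence of amorphous drug, without claiming that they prove inclusion.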